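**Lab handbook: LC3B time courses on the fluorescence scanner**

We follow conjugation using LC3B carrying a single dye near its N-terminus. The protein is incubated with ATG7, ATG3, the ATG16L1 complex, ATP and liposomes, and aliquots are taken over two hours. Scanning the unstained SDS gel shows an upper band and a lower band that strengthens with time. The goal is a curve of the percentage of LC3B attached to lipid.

The usual readout is the lower band's share of lane fluorescence, but this can overstate conjugation. ATG7 uses ATP to make soluble AMPylated LC3B, which carries the same dye and can migrate with LC3B-II. The scanner cannot distinguish them.

1. Preclear protein stocks by centrifugation, because aggregates would sediment with the product.
2. Include reactions lacking ATG3, liposomes or ATP. Omitting ATG3 matters most because it preserves AMPylation, whereas omitting ATP removes both fast species.
3. Spin each aliquot at about 180,000 × g for 30 minutes before adding detergent, which would dissolve the membranes. Conjugation can continue during handling, so keep timing consistent.
4. Withdraw all supernatant promptly, since it holds the intermediate.
5. Bring both fractions to equal volumes and load equal amounts by volume, so their signals can be added.
6. Scan within the linear range and subtract background. Calculate **% lipidated = 100 × lower pellet band / all LC3B in both fractions**.
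7. Inspect control pellets for sticking, and confirm liposome recovery with a lipid tracer, because unpelleted membranes lower the estimate.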